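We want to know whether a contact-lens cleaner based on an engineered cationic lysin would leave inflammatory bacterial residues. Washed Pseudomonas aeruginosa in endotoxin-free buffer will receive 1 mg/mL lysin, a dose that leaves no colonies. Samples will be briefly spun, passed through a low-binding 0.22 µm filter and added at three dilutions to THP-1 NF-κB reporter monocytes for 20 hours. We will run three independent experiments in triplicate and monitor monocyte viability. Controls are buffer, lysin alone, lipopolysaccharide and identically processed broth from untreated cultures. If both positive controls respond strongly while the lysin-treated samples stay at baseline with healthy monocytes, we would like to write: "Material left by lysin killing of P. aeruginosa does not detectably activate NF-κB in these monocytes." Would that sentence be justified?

The sentence concerns all the material left by killing, so a baseline signal supports it only if the monocytes can respond and that material reaches them.

Strong positive controls would establish that the reporter works, and healthy monocytes would exclude silence through toxicity. Lysin alone tests for stimulation by the protein or its contaminants, while twenty hours is ample for an NF-κB response.

Delivery depends on what killing leaves behind. An absence of colonies shows loss of viability, but does not show that the bacteria have dissolved. A cationic lysin can kill by permeabilising the envelope, leaving carcasses that retain lipopolysaccharide, lipoproteins and flagellin. At 1 mg/mL it may also aggregate negatively charged cells and fragments. Spinning and 0.22 µm filtration would remove these by size, however low-binding the membrane. The monocytes could then receive little more than buffer and lysin, whereas a lens could carry the discarded debris to the eye.

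The processed broth does not close this gap. Growing bacteria shed soluble stimulants and small vesicles that pass through a filter, so that control can respond strongly even if nearly all the lysin-killed material is removed. Washing has also already stripped such shed material from the test bacteria. Inert residue and inflammatory residue lost in processing could therefore give identical results.

The sentence would not be justified, since the result would show only that the filtered supernatant does not detectably activate NF-κB. To test the broader claim, apply the whole lysin-treated suspension, unspun and unfiltered, which is practical because the dose leaves no colonies. Run an equal number of washed, heat-killed bacteria alongside it, also unfiltered, to confirm that this amount of dead bacterial material is detectable.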